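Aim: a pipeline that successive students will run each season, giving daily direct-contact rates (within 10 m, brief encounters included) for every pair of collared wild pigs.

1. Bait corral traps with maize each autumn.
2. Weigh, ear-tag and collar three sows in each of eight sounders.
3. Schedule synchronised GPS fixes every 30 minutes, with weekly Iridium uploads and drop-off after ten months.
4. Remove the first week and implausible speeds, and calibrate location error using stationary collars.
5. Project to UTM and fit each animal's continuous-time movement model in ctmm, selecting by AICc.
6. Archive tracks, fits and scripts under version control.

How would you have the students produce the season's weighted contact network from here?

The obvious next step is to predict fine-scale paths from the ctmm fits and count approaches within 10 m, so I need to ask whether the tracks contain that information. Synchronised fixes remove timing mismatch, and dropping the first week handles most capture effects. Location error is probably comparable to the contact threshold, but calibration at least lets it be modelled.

What does modelling that error do to a pair? Each fitted track can depart from its own fixes by several metres, and nothing ties it to a companion's track. Sows recorded within 10 m could thus be predicted just outside it, and stay there for many minutes because successive predictions are correlated. Pigs from different sounders have few observed contacts to lose, so filling half-hour gaps should mostly reveal possible meetings. Sounder-mates have many, and their losses could outweigh their gains. I cannot tell how often that will happen here, so I would not let predictions replace the observations unchecked.

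I would have students keep raw-fix daily rates for every pair and compare them with one-minute predictions, scored as contact or no contact per 30-minute window. Each season's output should show which pairs rose, fell, appeared or vanished. Raw rates would weight edges within sounders, and interpolation would estimate the rare links between sounders, with raw rates reported alongside.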